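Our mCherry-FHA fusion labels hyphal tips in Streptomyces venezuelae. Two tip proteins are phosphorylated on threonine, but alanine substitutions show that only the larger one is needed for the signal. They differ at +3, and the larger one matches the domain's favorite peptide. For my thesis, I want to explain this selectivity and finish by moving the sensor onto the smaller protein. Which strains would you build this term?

I would build three sets, because the +3 match may explain little of the selectivity.

The first exchanges residues −2 to +3 between the proteins. Confirm that both remain phosphorylated, and use alanine versions to see which recruits. Be prepared for the larger protein to keep the sensor while the smaller gains nothing.

The second set matters most, as it tests for binding outside that stretch. Run AlphaFold3 with each full phosphoprotein, and compare interfaces and predicted aligned errors. Pick a contact specific to the larger protein and mutate its substrate face, its sensor face, and both. Measure tip fluorescence alongside phosphorylation and sensor abundance. Watch for bright aggregates, which can drain signal from tips.

The third carries FHA domains with other peptide preferences. If these also follow the larger protein, it may just present the most available phosphothreonine.

Do not let your thesis depend on the switch. Moving the extra surface with the motif is untested. Try it with the original phosphosite removed, and believe only signal requiring both the kinase and the new threonine.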